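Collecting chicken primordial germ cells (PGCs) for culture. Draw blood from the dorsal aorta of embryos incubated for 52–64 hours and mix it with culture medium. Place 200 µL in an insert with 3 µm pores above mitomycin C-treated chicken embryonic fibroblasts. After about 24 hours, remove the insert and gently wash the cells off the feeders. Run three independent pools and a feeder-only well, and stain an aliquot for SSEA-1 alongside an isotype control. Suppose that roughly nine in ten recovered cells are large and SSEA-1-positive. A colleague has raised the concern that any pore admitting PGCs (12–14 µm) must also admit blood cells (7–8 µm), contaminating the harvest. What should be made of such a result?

The colleague's argument would hold for a passive sieve, but both cell types are wider than these 3 µm pores. Passage therefore depends on deformation and movement. PGCs at this stage are motile cells that normally squeeze out of vessels and migrate through tissue, and the feeders can supply attractants. Early embryonic blood cells are mostly nucleated erythroid cells with little ability to crawl, and no appreciable pressure is forcing them through. The larger cell can thus cross more readily than the smaller one.

Some blood cells may still get through, and their initial abundance makes this worth sizing up. PGCs are, as a rough estimate, no more than one in a thousand circulating cells. If even 1% of blood cells crossed, they would outnumber the PGCs by at least ten to one, and the harvest would consist mainly of small, SSEA-1-negative cells. The result is the reverse. All contaminants together amount to about one cell per nine PGCs, so blood cell passage must be very low.

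The other possibility is that washing releases fibroblasts, which round up and can look large. To explain the result, they would have to dominate the harvest and also stain for SSEA-1, which fibroblasts generally do not. The feeder-only well tests for that contribution, and the isotype control covers nonspecific staining. Large size together with SSEA-1 staining is good evidence of PGC identity in blood of this age.

With those controls clean, the result should be accepted as a harvest of roughly 90% PGCs, consistent with selection by active migration. Blood cells may make up part of the remaining tenth, but they do not undermine the method, and the preparation is suitable for starting cultures. The figure describes purity and does not show what fraction of the original PGCs was recovered.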